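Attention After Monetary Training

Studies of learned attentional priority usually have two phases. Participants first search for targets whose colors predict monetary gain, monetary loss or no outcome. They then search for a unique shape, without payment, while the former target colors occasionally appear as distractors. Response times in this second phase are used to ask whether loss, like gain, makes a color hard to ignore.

A color's incentive is its expected payoff when answered correctly minus its expected payoff when missed. Heavier fines for misses make this positive, confounding loss with reward. Therefore, set errors and timeouts to zero throughout. Correct loss responses receive −10¢ (80%) or +10¢ (20%), gain responses the reverse, and neutral responses nothing. Limited evidence suggests that participants who are not told these rules largely keep responding, so monitor accuracy by color. Remove the remaining imbalance by always scheduling the color with the fewest successes. Assess deliberate withholding by testing whether reported color awareness interacts with distractor condition.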